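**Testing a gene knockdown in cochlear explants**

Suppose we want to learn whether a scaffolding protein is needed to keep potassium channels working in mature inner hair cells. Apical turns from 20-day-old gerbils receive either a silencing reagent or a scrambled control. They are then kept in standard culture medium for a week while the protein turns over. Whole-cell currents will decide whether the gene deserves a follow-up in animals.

The cells should remain recordable, but this design could hide a real effect. Millimolar calcium closes resting transducer channels, so even controls lose fast BK current by about day 5 and regain the immature rectifier I_K1 (around 100 pA by day 8). Preserve more BK by buffering both groups to a verified 40 µM free calcium with roughly 2.2 mM HEDTA. Measure BK at −25 mV, 0.7–1 ms after stepping from −84 mV. Because these timings rest on limited evidence, check cultured controls against acute tissue before interpreting the knockdown.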